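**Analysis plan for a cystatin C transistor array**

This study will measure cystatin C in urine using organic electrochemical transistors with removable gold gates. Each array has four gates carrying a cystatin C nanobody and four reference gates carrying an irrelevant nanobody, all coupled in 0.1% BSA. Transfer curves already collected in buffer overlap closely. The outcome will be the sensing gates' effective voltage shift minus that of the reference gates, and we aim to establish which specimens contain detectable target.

Every measurement gate will first spend the night at 4 °C in 10 nM lysozyme in 1× PBS. Without this, transient protein contact can shift a BSA-blocked reference's potential, which the transistor reports and subtraction misassigns to binding. Overlapping buffer curves cannot exclude that error.

After a 1× PBS rinse and 15 minutes in room-temperature blank sample buffer, gates will be rinsed and baselined in 0.001× PBS. Samples will be applied for 15 minutes at physiological ionic strength, followed by identical rinsing and readout.

We will examine individual gates before calculating differences. Spare references, treated and untreated, will receive the whole calibration range and target-depleted urine. Acceptance requires treated references to remain within blank variability, and sensing gates to respond to cystatin C but not to unrelated proteins. The cutoff will lie three standard deviations past the protein-exposed reference mean, toward binding.

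Because the treatment is sparsely validated and clinical specimens can still move references, we will flag such specimens. If lysozyme impairs detection, we will screen alternative dilute protein blockers.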